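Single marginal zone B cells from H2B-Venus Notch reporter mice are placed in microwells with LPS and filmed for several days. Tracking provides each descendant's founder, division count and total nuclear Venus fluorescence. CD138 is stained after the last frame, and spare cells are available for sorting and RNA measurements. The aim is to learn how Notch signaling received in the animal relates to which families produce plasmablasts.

A nucleus's fluorescence reflects how much reporter was made, inherited and retained, and in B cells, division count alone does not predict it. At equal division number, more differentiated cells are more often dim.

1. Define F0 as the founder's total nuclear fluorescence after subtracting background, estimated from reporter-negative cells. Use totals because nuclear size changes.
2. Each division shares the protein roughly equally between daughters. Dilution alone therefore gives Fn = F0/2^n after n divisions.
3. Let s be the fraction of inherited reporter escaping other losses, and let A be the signal from new synthesis. Then Fn = s × F0/2^n + A. The obvious reconstruction, Fn × 2^n, reliably recovers F0 only when s = 1 and A = 0.
4. Even a correct F0 can understate signaling. About half of marginal zone cells are initially dim despite high Hes1, and their higher Irf4 and Blimp1 suggest priming for differentiation. Split the first-frame histogram at its valley, and report the dim percentage and bright median.
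5. Hold n fixed, bin descendants by CD138, and calculate each bin's reporter-low fraction. Expect it to rise with CD138. Since 2^n is constant, the difference must involve F0, s or A.
6. To account for F0, calculate R = Fn × 2^n/F0, keeping bright and dim founders separate. Substitution gives R = s + A × 2^n/F0. Thus R below 1 suggests extra loss, and R above 1 suggests synthesis, although the two can cancel. Correct for photobleaching, and use only generations whose predicted signal exceeds background.
7. Measure Hes1 or Dtx1 in sorted bright and dim cells. Low transcripts support real shutdown. High transcripts caution against calling dim cells unsignaled, but do not prove ongoing signaling, because other pathways regulate them.

The expected trend is correlative and comes from one mouse line. Accelerated loss remains unproven, and step 6 is a way to test for it in these movies.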